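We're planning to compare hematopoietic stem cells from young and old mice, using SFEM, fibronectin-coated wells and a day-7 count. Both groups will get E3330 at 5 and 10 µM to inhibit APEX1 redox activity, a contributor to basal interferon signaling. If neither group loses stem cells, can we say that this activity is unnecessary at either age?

You would be judging one pathway by an outcome that others can support. When conditions open a bypass, even complete blockade can go unnoticed. At high lidocaine concentrations, for example, nerves release a signaling peptide without the ion channels they need at lower ones.

Your possible bypass is inflammatory cytokines, so you could miss a requirement in both groups. Albumin-containing SFEM accelerates differentiation and cytokine secretion, probably covering for the interferon signal you remove. Doubling the drug offers no assurance.

You could claim only that expansion in SFEM was unaffected. Before going further, repeat both ages with vehicle and 5 µM E3330 in low-inflammation medium containing 0.1% polyvinyl alcohol instead of albumin, and compare absolute counts donor by donor.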